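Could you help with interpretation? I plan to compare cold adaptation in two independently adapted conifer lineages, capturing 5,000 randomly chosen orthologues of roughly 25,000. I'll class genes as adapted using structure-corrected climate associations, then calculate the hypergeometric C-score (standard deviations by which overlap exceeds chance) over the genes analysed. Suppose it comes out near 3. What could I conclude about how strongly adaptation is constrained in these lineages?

Random sampling sounds as though it should preserve the score, but it preserves only the expected proportions of adapted and shared genes. Excess overlap grows in proportion to the number of genes analysed, while its standard deviation grows with the square root. The C-score therefore scales with the square root of gene number, and sampling one fifth shrinks it about 2.2-fold.

A score of 3 supports more gene reuse than chance predicts, but understates the whole-genome value, which would be roughly 6.7, with considerable sampling uncertainty. Report that extrapolation alongside observed over expected overlap, bootstrapping both. You could conclude that adaptation is constrained, but should not read 3 as its genome-wide strength.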